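Reading quickly, I would have ruled out alkaline lysis for sequencing tuberculosis cultures. Alkali parts the DNA strands, and the enzyme that builds the library needs them paired. Yet some alkaline extracts, once precipitated and cleaned on beads, sequence about as well as conventional ones. Whether the paired DNA persists or forms again is unknown.

I would have misjudged milk too. Scarce bacteria are easier to sequence if the host cells are burst and their DNA digested first. Storage in ethanol ought to expose bacterial DNA to that digestion, yet enough can somehow remain for sensitive detection. In both cases, the little that the measurement needs can still be recovered after a harsh step.

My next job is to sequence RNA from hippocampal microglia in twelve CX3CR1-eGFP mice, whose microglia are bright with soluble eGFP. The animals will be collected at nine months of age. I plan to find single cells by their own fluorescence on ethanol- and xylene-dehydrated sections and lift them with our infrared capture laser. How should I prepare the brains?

Once again a signal has to pass through a treatment that sounds fatal to it. That is where people underestimate what survives and pay for a detour. My solvents correspond to the alkali and the preservative, and eGFP to the DNA. My detour would be paraformaldehyde, which would cost RNA yield and quality.

The match is imperfect, because I can't simply do nothing. Plain fresh-frozen brain usually fluoresces weakly. What no analogy could tell me is that sucrose, without any aldehyde, keeps bright cells identifiable through dehydration, possibly by limiting freezing damage and leakage.

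So I will perfuse with 20 ml of PBS and 20 ml of 20% sucrose in PBS, refrigerate the brains overnight in 30% sucrose, and freeze them in isopentane at −40 °C. On one fully dried 8-µm section I will confirm that I can see cells, then check the leftover tissue, aiming for an RNA integrity number above 8.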